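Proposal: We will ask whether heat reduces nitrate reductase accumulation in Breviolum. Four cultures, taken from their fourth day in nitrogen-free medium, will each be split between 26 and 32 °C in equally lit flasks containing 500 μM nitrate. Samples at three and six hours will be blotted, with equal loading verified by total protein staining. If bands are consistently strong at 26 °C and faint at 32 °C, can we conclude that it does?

Review: Uneven loading would be the standard objection, and the stain answers it. The design also interprets faint bands from cells surrounded by substrate, which can mislead because established growth may require very little enzyme. Breviolum maintained on nitrate can look blank without any stress at all.

That difficulty, however, requires cells accustomed to the supply. These will be meeting nitrate after four days without nitrogen, in the light, and will be collected during the hours when the protein accumulates. Strong bands at 26 °C would confirm that the same starting cultures were responsive. Proceed as written, compare the paired flasks at each time, and report such a result as reduced accumulation under heat during the first six hours.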